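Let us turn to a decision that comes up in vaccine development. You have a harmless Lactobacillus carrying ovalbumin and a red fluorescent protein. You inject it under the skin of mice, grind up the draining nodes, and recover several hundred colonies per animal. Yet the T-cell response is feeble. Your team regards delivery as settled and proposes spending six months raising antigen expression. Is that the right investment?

You cannot tell yet, because the proposal assumes that the carrier got inside. Think about what went into the grinder. Along with the lymphoid tissue went its capsule and the vessels feeding it. Bacteria stranded in those structures can give you hundreds of colonies, even a thousand, with almost none among the lymphocytes.

So repeat the injection and divide the animals between plating and microscopy. For microscopy, leave the neighboring tissue on, fix and freeze the nodes, and section lengthwise at several depths. Mark B cells with B220, T cells with CD3 and nuclei with DAPI. Now comes the part that matters most: scan every section from edge to edge, and give every intact bacterium an address. Is it in surrounding tissue, the capsule or subcapsular sinus, a B-cell zone or a T-cell zone? Mice given an unlabeled carrier show you what background looks like.

If plates grow and a good share of each animal's bacteria lie in those zones, working on expression is reasonable. If they all sit around the rim, investigate delivery first, including on other days, because location can change.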